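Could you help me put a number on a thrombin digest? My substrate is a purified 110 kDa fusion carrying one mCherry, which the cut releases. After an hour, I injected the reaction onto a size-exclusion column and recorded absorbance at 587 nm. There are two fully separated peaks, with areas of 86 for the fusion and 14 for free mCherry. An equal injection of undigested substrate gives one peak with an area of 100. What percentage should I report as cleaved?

Report 14% cleavage, using the ordinary ratio of product to total. With P as the free mCherry area and U as the fusion area, P/(P + U) = 14/(14 + 86) = 0.14.

That calculation requires both species to give the same signal per molecule. It can fail badly on an anti-mCherry Western, where the signal depends on transfer, membrane retention and antibody binding. There, a faint free mCherry band can understate cleavage severalfold and needs calibration or independent confirmation.

Your numbers come from absorbance in solution, so none of those steps is involved. At 587 nm you are measuring the mCherry chromophore directly, and it absorbs essentially the same whether or not the partner is attached. Your areas also balance, because the fusion lost 14 units and the product gained 14. You have no need for a correction factor or a second assay.

Integrate any replicate digests with the same baseline settings, apply the same ratio, and give the mean and spread. If you want more product, try a longer incubation or more thrombin.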